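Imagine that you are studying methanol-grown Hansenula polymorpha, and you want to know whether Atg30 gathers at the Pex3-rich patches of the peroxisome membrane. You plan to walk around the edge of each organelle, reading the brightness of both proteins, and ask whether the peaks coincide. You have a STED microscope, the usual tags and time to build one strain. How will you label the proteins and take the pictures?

Most of you will want the highest resolution in both colours. Consider, though, what each protein gives you. Put HaloTag on Pex3 and STED draws a clear ring. Put that same tag on Atg30 in another strain and you get faint, scattered dots, which remain sparse even when the cell makes more of the protein. The likely explanation is that a very small spot contains very few molecules, though poor labelling or real clustering could also be responsible.

Those dots do tell you roughly where Atg30 lives. But you asked whether its brightness goes up and down with Pex3, and that takes more signal. Noise that is independent between channels pulls the correlation towards zero, so you risk mistaking less protein for less association.

So give the two proteins different treatments. First, put HaloTag on Pex3, where it labels more densely than SNAP-tag, and add a silicon rhodamine dye. Second, put GFP on Atg30. Third, record them simultaneously, Pex3 by STED and Atg30 in confocal mode. That is the decision that matters most, and the rest is measurement.

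Fit a circle to each Pex3 ring. Sample both images along the circle, and let the GFP band be twice as wide, since the confocal image is more blurred. Smooth each profile with a moving average. Then calculate Pearson's r, one value per peroxisome, and write the Atg30 intensity next to it so that your reader can see how much signal stood behind the number.

What have you given up? A positive r tells you that Atg30 favours Pex3-rich regions at confocal resolution, and it says nothing about finer detail within a patch. Accept that scale for this question, and spend your one strain on Pex3-Halo with Atg30-GFP.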